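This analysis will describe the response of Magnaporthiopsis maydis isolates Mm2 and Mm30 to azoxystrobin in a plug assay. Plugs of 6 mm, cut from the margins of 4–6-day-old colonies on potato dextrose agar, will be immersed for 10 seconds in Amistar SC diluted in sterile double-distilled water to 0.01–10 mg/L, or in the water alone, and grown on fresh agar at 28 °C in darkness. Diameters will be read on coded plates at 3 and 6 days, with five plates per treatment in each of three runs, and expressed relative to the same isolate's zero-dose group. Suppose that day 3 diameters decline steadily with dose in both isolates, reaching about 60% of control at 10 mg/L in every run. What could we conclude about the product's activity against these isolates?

A brief dip leaves a small amount of product on and in the plug, where azoxystrobin inhibits mitochondrial respiration as the hyphae begin to grow out. The dip could itself disturb the mycelium, but the zero-dose plugs are cut, immersed and transferred identically, so that effect is already in the baseline. To mimic a dose response, the stress would have to increase with concentration. At 10 mg/L, azoxystrobin is only about 25 µM, and neither it nor the similarly dilute formulants would exert appreciable osmotic pressure.

A steady decline on coded plates, repeated in three runs, will therefore be read as dose-dependent inhibition of mycelial growth by Amistar in both Mm2 and Mm30. We will report a reduction of about 40% in day 3 diameter after a 10-second dip at 10 mg/L. Since diameters did not fall to half of control, the dip concentration needed for that will be given as above 10 mg/L. The day 6 readings will show how well the inhibition persists as colonies spread over untreated agar.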